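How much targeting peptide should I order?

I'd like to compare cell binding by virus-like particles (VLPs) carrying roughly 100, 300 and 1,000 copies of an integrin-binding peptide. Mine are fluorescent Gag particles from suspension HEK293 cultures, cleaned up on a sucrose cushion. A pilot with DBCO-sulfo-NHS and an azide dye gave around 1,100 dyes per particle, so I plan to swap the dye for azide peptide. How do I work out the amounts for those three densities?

Best answer: Normally you would multiply the particle count by the desired density and add an excess, treating 1,100 as each VLP's capacity. The flaw is that those sites may be on something else. Your cushion also collects extracellular vesicles (EVs), and even as a minority they can take almost all the label. You could have only about one VLP in twenty detectably modified, and your three densities would mostly be densities on EVs.

Before ordering, locate the pilot dye.

1. Run nanoparticle tracking in Gag fluorescence and scattering modes. The EV share is f = 1 − fluorescent/total.
2. Subtract a no-DBCO control to get the corrected dyes per particle, M. EVs would need M/f each to explain everything.
3. Find out whether they can reach that. Prepare EVs from a mock transfection and label them identically, at the EV concentration in your mixture, to get dyes per EV, E. Keep the same culture schedule, because EVs from an untransfected flask at plateau can take roughly double the dye.
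4. Calculate dyes per VLP as (M − fE)/(1 − f), carrying through replicate errors. This assumes mock EVs behave like yours.
5. Image the pilot in both colours. Tally Gag-only, dye-only and double-positive objects, counting peaks over about 200 nm apart separately. Your labelled fraction is double positives over all Gag positives.
6. Compare the dye-only share of objects with f. A match is indirect evidence that nearly all EVs reacted. Check relative brightness as well, since a seemingly blank VLP might still carry tens of dyes.

If the VLPs prove well labelled, base your order on step 4 and confirm coupling with the peptide itself. That is possible, as the evidence for this imbalance is limited to one production system. If both checks point to EVs, use EVs as your carrier or try displaying the peptide genetically. Don't count on extra reagent, which can raise the average severalfold while leaving most VLPs apparently bare.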